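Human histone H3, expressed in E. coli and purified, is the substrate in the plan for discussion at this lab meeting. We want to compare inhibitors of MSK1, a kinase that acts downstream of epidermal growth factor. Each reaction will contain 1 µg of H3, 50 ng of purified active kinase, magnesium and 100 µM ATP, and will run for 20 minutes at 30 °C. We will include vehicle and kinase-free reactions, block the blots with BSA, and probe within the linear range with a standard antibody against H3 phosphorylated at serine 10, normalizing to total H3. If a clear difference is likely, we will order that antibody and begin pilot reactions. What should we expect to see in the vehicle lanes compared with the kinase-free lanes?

MSK1 directly phosphorylates histone H3 at serine 10, as well as serine 28. In cells it needs activation by ERK or p38 downstream of signals such as epidermal growth factor, but the enzyme here is already active, so the missing upstream pathway does not matter. Nor does it need nucleosomes, because serine 10 lies in the flexible amino-terminal tail and is accessible on free H3.

A high starting level of phosphorylation could hide the difference between lanes. However, E. coli does not normally place this mark on recombinant H3, so the substrate should begin essentially blank. It also lacks the neighboring modifications, such as lysine 9 methylation, that can hinder some antibodies against phosphorylated serine 10. Blocking with BSA avoids background from milk phosphoproteins, and the kinase-free lanes will reveal any weak binding to unmodified histone.

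Too little product is the remaining risk. One microgram of a roughly 15 kDa histone is about 65 pmol, while 50 ng of a roughly 90 kDa kinase is about 0.5 pmol. Even a slow rate of one turnover per minute would transfer around 10 pmol of phosphate in 20 minutes, corresponding to something like 150 ng of modified H3, well above ordinary blot detection limits. For an illustrative volume of 25 µL, 100 µM ATP supplies 2,500 pmol, so it would not run out, and the required magnesium is present. Probing within the linear range and normalizing to total H3 take care of signal saturation and uneven loading.

Expect a clear phospho-serine 10 band at about 15 to 17 kDa in the vehicle lanes and little or none in the kinase-free lanes, with similar total H3 in both. That difference is very likely, so order the antibody and begin the pilot reactions as planned.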